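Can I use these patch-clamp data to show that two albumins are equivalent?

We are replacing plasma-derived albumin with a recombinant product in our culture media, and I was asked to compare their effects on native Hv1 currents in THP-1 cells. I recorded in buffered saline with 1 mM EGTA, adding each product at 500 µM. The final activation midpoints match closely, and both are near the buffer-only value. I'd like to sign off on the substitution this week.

Best answer: Not yet. Neither product differed from buffer, so an inactive albumin would have passed too.

Suspect the EGTA first. Chelators outside the cell favor Hv1 opening, and in HEK293T cells they bring the midpoint down by approximately 40 mV, after which albumin has essentially no further effect. How much this matters depends on the cell type, so THP-1 cells need their own check.

Switch to a pH 7.5 bath containing only 100 mM NaCl, 100 mM HEPES and 10 mM glucose, and dialyze both products into it. Reserve one portion for 1 mM EGTA. For each product, record with and without albumin in both baths, rechecking pH after every addition. Obtain midpoints from Boltzmann fits of G = I/(V − Vrev), where Vrev is the reversal potential.

If responses emerge without EGTA, run concentration series in that bath and compare the EC50 and maximum shift. If none emerges, this assay cannot support the substitution.

Matching curves would show similar activity, though either product might act partly by capturing trace zinc. A claim about channel binding would also require a poorly zinc-binding mutant and an association assay.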